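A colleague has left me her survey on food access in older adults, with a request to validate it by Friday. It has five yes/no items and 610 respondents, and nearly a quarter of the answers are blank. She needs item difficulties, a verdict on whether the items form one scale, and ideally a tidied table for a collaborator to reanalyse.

I am tempted to fit a Rasch model and round its predictions into the blanks. But each inserted answer would then be dictated by the others. Refitting would leave that artificial pattern intact, and Q1 could well reject a perfectly good scale most of the time.

So my difficulties and main fit test will come from marginal maximum likelihood on actual responses, and H from item pairs. Complete respondents give me a second look at fit only, since embarrassment about food shortages might drive skipping. I cannot exclude that from these data.

For the collaborator, I will sample each replacement with P(yes) = 1/(1 + exp(δ − θ)), θ being the person's level and δ the item's difficulty. Anyone with fewer than three responses stays as recorded.

This advice rests on limited simulation evidence, so I will generate model data, impose both random and trait-related gaps, and compare rejection, H, reliability, variance and difficulty spread with the intact versions. If this much skipping is informative, I cannot promise that every index is accurate.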